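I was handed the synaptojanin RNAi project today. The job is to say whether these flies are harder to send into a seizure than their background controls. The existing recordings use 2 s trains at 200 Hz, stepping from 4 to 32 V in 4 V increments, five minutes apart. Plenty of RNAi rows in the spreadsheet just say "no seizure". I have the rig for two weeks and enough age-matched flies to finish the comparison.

I am tempted to enter those rows as thresholds above 32 V, but that assumes the early trains did nothing. Weak trains can apparently make a fly harder to seize, outlasting a five-minute rest. If the RNAi strengthens that effect, my protocol would create the resistance I reported. The evidence is thin, so I need to test it in these stocks.

I'll look up where the responders seized and pick a start well above that, probably 24 V. Then I'll randomize fresh flies of both genotypes to the full series or to just 24, 28 and 32 V. Single pulses will confirm that non-responders still have giant fiber responses.

My outcome will be the fraction seizing by 32 V, with Fisher's exact test between genotypes in each arm. Fixed thresholds predict the same fraction from either start. If the RNAi flies resist both, I can argue for lower baseline susceptibility. If they resist only the full series, I'll suspect the earlier trains and check time mounted with a high-start group that first waits 25 minutes. Threshold fitting can wait until then.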